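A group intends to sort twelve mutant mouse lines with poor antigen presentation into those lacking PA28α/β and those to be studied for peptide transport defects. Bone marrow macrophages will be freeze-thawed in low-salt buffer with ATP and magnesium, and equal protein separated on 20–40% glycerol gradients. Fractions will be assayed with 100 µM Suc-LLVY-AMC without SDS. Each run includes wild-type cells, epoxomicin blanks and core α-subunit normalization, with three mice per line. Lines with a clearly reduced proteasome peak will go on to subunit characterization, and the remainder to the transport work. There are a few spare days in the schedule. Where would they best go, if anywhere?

Suc-LLVY-AMC hydrolysis without SDS reports proteasomes whose gates are open, whichever regulator opens them. PA28α/β does so, but so does the 19S particle, and ATP with magnesium preserves 19S-capped proteasomes. A macrophage lacking PA28 therefore keeps its 26S activity, and former hybrid particles still have an active 19S end. The sorting works only if PA28 supplies a large share of the wild-type peak.

The extraction gives it a fair chance. PA28 binding is sensitive to salt and detergent, and both are avoided. However, dilution during a long spin may still release the activator, and its contribution could appear mainly as a shoulder near the 20S position, beside a dominant 26S peak. A true null might then show only a modest change, difficult to call with three mice, although reports are mixed on how far subunit loss alters cleavage of this substrate. Conversely, a defect in 19S assembly or a catalytic subunit could lower the peak with PA28 intact.

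The controls do not resolve this. Epoxomicin blanks exclude other proteases, and α-subunit normalization accounts for differences in core abundance, but wild-type cells cannot show what a PA28 null would look like. The two possible errors also have unequal costs. A line wrongly flagged would be corrected during subunit characterization, whereas a missed null would enter lengthy transport studies with nothing to reveal the mistake.

More gradients would improve precision without making the readout specific, and validating it with a known knockout would require animals that may not be available. Since the category is defined by the absence of two proteins, those proteins can be measured directly in lysate already being prepared.

The spare days should go to immunoblotting unfractionated lysates from all twelve lines for PA28α and PA28β, alongside wild type and with the core α-subunits as the loading reference. Any line with either protein absent or strongly depleted goes to subunit characterization even if its peak looks normal. Lines with a reduced peak still go there as planned, and only those with both normal PA28 levels and a normal peak proceed to the transport work.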